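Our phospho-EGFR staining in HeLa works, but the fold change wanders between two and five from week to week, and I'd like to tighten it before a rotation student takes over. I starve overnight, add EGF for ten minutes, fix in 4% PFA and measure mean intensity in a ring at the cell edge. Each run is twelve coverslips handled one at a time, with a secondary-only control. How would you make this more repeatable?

My best bet is timing and temperature, since handling twelve coverslips one at a time gives each a slightly different stimulation. Put them in one 12-well plate, keep it on a 37 °C block, and add prewarmed EGF as a 2x stock at fixed intervals. Stop in the same order by adding an equal volume of 8% PFA, and fix for 15 minutes. Stain everything together from one antibody master mix.

The ten minute point makes this worse, because much of the activated receptor is already moving into endosomes and out of your ring. Run one time course at 0, 2, 5 and 10 minutes with 100 ng/mL EGF. I'd expect two to five minutes to suit an edge measurement. If you need ten minutes, measure integrated intensity over the whole cell instead.

Next, look at the denominator. Starved cells sit close to background, so a small shift there can turn twofold into fivefold. Plot the raw unstimulated, stimulated and secondary-only values from your old runs, which is the quickest way to locate the problem. If the stimulated values hold steady while the baseline wanders, report the background-subtracted difference or normalise to the stimulated control. A coverslip pretreated with 1 µM gefitinib for 30 to 60 minutes gives a better floor than secondary alone, because it includes nonspecific binding of the primary.

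If the stimulated values wander, suspect the EGF or the cells. Freeze single-use EGF aliquots with 0.1% BSA, seed a counted number to reach about 60 to 70% confluence, and keep the starvation length and passage range fixed. Lock the microscope settings, choose fields without looking at the phospho channel, and use a scripted mask from an independent cell stain.

Before handing over, have the student run a plate alongside yours with the same reagents. If the spread persists, blot parallel wells to see whether it comes from the cells or from the staining and imaging.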